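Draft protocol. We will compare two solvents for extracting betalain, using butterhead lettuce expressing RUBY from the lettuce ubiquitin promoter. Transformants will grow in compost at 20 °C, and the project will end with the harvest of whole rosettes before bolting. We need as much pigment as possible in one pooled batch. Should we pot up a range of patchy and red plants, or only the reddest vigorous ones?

Comments. Picking by appearance misleads when success depends on a later step that appearance cannot vouch for. With this promoter, flourishing deep red plants set only about 0–50 selfed seeds, probably owing to male sterility, which would justify keeping patchy backups in a breeding project.

Your plants may well have that defect, but they will be cut before they flower. Fertility cannot affect which solvent extracts more, and red leaf is itself the material you need. Take the second option.

1. Pot up the most vigorous, uniformly red plants.
2. Harvest, pool and homogenise the rosettes.
3. Extract equal replicate portions with each solvent, and compare pigment recovery.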